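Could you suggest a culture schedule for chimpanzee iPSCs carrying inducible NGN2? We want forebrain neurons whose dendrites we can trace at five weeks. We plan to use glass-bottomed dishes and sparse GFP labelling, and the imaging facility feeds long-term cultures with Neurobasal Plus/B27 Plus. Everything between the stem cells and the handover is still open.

Think about how old the cells will be when they change medium. While a cell's regional identity is still forming, a supplement meant to nourish it can also redirect it.

Human NGN2 neurons replated straight into Plus become more posterior despite forebrain patterning, possibly because of retinoids. I suspect that chimpanzee cells do too, in which case you'd be tracing healthy dendrites from the wrong kind of neuron.

I would therefore withhold Plus for the first week. Pattern with BMP, MEK and WNT inhibitors for six days, then give 2 µg/mL doxycycline for two. Replate in standard Neurobasal with B27 without vitamin A, and hand over on day seven. Since this timing comes from human cells, first give sister wells Plus immediately, after a week or never, and compare FOXG1, TBR1 and HOXA1 at two weeks. Adopt the schedule if the delayed wells keep their forebrain markers as well as the unexposed ones do.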